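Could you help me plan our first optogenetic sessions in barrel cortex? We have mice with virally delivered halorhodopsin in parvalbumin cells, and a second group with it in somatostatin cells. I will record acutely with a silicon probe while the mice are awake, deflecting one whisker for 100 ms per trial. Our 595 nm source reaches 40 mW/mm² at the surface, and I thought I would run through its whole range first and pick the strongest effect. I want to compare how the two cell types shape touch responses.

A calibration that lastingly changes the tissue also changes every control trial that follows it. Interleaving cannot expose this, because lit and unlit trials come from the same changed tissue.

In awake mouse auditory cortex, silencing interneurons strongly with halorhodopsin can erase sound responses and leave enduring burstiness. This rests on a single lab's unquantified observation, its cause is unknown, and results differ among labs. For barrel cortex, treat it as a risk that takes only minutes to check.

1. Before delivering any light, record spontaneous activity and responses to a fixed whisker deflection.
2. In every mouse, give brief pulses without deflections, beginning dim. Stop at the lowest intensity that visibly increases spontaneous firing. In auditory cortex, 1–3 mW/mm² of 595 nm light at the surface can be enough, but let your spikes decide, because brightness is not silencing strength.
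3. Accept sessions with a 25–100% increase, and match that increase between your two groups. This is a borrowed working range, with no proof of safety.
4. Repeat the first recording with the light off, comparing rate, burstiness and whisker responses.
5. Interleave trials, with light from 500 ms before the deflection until 300 ms after it ends. Subtract the firing rate in the 200 ms before each deflection.
6. Repeat the light-off comparison when the session ends.

If activity shifts and stays shifted, drop the later data and first try less light in an unexposed mouse. Opsin-free controls and time-matched unlit sessions help distinguish opsin effects from light damage and deterioration.

Gentle suppression can miss a real effect. If touch responses are unaffected and the cortex is stable, increase power in steps, checking each time. Bright light remains usable if responses persist during it and light-off measures still match the baseline. Save the full sweep for the end of a terminal session.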